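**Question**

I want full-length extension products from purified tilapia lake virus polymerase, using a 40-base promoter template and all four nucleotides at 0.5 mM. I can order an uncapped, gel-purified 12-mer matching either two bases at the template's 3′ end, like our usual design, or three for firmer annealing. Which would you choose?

**Best answer**

Truncated oligos are little concern, since either will be gel-purified.

Consider instead that primer and nucleotides must use one small site. Whenever a resource is shared, one claimant can leave too little for another. A dense fungal culture barely colours in response to a bacterial signal, possibly because so many cells divide the supply.

Your limited resource is the +1 site, where the enzyme holds template base 2. Base 3 lies in a separate pocket, so a three-match primer seats poorly, and CTP, which pairs with base 2, probably beats it. You could mistake the blank lane for dead enzyme.

Order two matches, because the template's position matters more than annealing strength. Three can work weakly with ATP and UTP, yet give nothing once CTP joins them, not even unprimed RNA. Confirm your primer by adding CTP to that partial mix, then GTP. The product should lengthen.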